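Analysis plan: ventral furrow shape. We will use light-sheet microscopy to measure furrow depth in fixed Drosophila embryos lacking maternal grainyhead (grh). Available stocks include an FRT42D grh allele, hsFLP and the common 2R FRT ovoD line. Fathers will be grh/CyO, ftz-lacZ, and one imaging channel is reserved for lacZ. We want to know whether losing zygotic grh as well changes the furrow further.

These embryos come from homozygous germline clones in heterozygous mothers. The 2R ovoD chromosome cannot supply those mothers, because it is lethal over grh, probably through insertion in the gene. We will instead heat-shock hsFLP/+; FRT42D grh/FRT42D ubi-GFP larvae, mate the resulting virgins to fathers without GFP, and hand-pick GFP-negative embryos before fixation.

Without maternal grh, ftz-lacZ may go undetected, so stripeless embryos will not automatically count as zygotic nulls. Unless about half stain, we will validate another marker or report furrow depth with zygotic genotype unknown.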